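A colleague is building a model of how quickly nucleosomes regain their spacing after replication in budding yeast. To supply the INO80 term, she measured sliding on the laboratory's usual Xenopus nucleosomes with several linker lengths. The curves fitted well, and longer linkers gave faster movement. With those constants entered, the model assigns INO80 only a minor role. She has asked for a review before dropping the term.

A sliding rate belongs to the enzyme and its histones together. For yeast INO80, nucleosomes of its own species move on the order of 45 times faster than frog ones, enough to overturn this model's conclusion. The linker trend is preserved on both, so a convincing curve can sit at entirely the wrong scale. Structures on her present substrate would be no safeguard either, since it hides the conformational change induced by nucleotide.

The term should stay until she has remeasured it. She should reconstitute with yeast H2A, H2B and H3, and may keep frog H4, whose effect is within twofold. Both substrates should be run on the same DNA, at 40 nM enzyme and 10 nM nucleosomes. Lowering ATP to about 80 µM or cooling to 10°C will help capture the rise. Fitting y = p + (y0 − p)exp(−kt), for initial fraction y0 and endpoint p, gives the rate constant k.

She can then rerun the model, allowing for the altered assay conditions. Simply multiplying her old constants by 45 would be unsafe, because that approximate factor applies to artificial positioning DNA in the cold.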